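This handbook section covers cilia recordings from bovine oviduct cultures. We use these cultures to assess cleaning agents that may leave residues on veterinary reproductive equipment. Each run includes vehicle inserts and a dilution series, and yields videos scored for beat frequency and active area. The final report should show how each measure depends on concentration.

Both scores arise from flickering pixels, which even largely dead tissue can produce. Active area therefore cannot validate frequency by itself.

1. Assay filmed inserts for resazurin reduction, lactate dehydrogenase release and resistance, because survival needs independent evidence.
2. Mark inserts cytotoxic when viability falls below 50% of matched vehicle and another assay confirms damage, because single assays can mislead.
3. Report these separately and fit neither score for them, because rebounds can conceal toxicity.

Check the cutoff against pilot histology beforehand, since it is a proposal borrowed from limited airway work.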